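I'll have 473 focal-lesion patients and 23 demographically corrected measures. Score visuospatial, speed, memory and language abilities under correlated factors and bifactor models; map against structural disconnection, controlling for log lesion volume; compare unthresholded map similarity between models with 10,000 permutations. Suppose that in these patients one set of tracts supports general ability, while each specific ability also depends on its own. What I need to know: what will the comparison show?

Under correlated factors, each domain score contains general ability plus its own specific component. Disconnection of the general tracts therefore lowers all four scores and appears in all four maps. The bifactor model assigns that shared variance to g, leaving the specific scores to track their own tracts.

One concern is that removing any covariate might reduce similarity. However, adjustment does so substantially only when the covariate carries anatomical signal common to the maps. An irrelevant covariate would change little, and lesion volume is already controlled in both models. Removing the shared signal is precisely the effect expected here.

Estimated bifactor scores are also noisier and can be negatively correlated, which may exaggerate the separation. This affects its size, but the stipulated anatomy produces a reduction even with perfect scores.

The comparison should therefore show strongly similar maps under correlated factors and clearly lower similarity among the bifactor specific maps, probably significant by permutation with 473 patients. The common tracts should appear in the g map, while each specific map emphasises its own tracts, wherever lesion coverage is adequate. Similarity need not reach zero, because lesions damage neighbouring tracts together, and mildly negative correlations would not imply opposing systems.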